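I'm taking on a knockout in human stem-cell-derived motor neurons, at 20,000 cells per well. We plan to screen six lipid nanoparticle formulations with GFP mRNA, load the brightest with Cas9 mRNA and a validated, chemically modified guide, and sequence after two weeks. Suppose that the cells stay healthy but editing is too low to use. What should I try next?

The carrier would have won its place with one load and then been set to work with another. Such a contest picks correctly only if the order is independent of the contents, and it needn't be. GFP is one short transcript, while editing needs a long one and a small guide working in the same cell. Packaging or release may differ, though the cause isn't established.

I might therefore decide that even our best particle barely edits these neurons, while a better one sits among the five rejects. A fourfold lead in brightness can go with less than half the editing.

So I'll reopen the selection, without assuming that dim means good. All six get Cas9 mRNA and our guide at 1:1 by mass, at 125 ng total RNA per well in 100 µL and at a lower dose, in three wells each. I'll compare indels and viability at two weeks, and drop nothing before then.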